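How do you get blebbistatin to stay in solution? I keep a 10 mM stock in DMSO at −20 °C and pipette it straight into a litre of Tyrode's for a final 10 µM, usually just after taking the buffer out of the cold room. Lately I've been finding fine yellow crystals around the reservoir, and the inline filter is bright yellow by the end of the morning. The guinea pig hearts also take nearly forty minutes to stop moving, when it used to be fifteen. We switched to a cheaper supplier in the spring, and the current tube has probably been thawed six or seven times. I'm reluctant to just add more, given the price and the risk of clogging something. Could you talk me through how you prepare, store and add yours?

Warm the buffer first. Blebbistatin dissolves poorly in cold Tyrode's, so your dose is probably ending up on the filter, and adding more would only make more crystals. I would prepare it this way:

- Divide fresh 10 mM stock in dry DMSO into single-use aliquots and store them dark at −20 °C. Repeatedly opened DMSO absorbs water, so retire your current tube.
- Warm an aliquot, vortex it and check that no crystals remain.
- Bring the gassed Tyrode's to about 40 to 42 °C, then add 1 ml per litre slowly with vigorous stirring.
- Let it settle to 37 °C before perfusing, shield it from blue and UV light, and never chill it again.
- Clean out the old crystals and fit a fresh filter to protect the coronaries.

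Motion should fade in about 10 to 20 minutes again. If it is still slow with a clear solution, compare with your old supplier's material. Check the new label now, too, because you want (−)-blebbistatin, and the racemic mixture is only about half as potent.

If precipitation persists, para-aminoblebbistatin is much more soluble and photostable, although dearer and somewhat less potent. Recirculating 300 to 500 ml, once the blood has washed out, will save money with either.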